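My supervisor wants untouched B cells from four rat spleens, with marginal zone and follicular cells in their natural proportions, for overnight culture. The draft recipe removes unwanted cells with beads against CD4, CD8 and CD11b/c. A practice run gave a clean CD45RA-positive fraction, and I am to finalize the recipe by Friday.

Most marginal zone B cells in rats, unlike those in mice, have surface CD4, nearly half at T-cell brightness. I should expect this recipe to lose roughly half or more of them while keeping follicular cells, and purity would never reveal it. I will replace anti-CD4 with anti-CD3 and keep CD4 out of the dump channel. Since the loss is inferred from staining, I will check recovery myself, dividing absolute output by input separately for IgM-high, IgD-low marginal zone cells and for follicular cells. The two recoveries should be similar.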